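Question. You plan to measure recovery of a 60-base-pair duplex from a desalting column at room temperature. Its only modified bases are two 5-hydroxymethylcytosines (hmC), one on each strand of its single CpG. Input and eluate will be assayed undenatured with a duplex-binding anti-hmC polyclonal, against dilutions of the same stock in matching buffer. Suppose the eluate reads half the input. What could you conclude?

Model answer. Cross-reaction with 5-methylcytosine (mC) is no concern, since none is present.

A single antibody is being used to report an amount. If a target comes in several forms, a shift toward a poorly recognised one can pass for loss. An anti-hmC polyclonal can behave this way, binding hmC opposite mC or hmC but barely binding hmC opposite plain cytosine.

That error requires more than one form, however. Every CpG here is hmC/hmC, in input, eluate and standards, and desalting cannot change the bases. The signal can therefore be read directly from the standard curve, and about half of the duplex was recovered.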